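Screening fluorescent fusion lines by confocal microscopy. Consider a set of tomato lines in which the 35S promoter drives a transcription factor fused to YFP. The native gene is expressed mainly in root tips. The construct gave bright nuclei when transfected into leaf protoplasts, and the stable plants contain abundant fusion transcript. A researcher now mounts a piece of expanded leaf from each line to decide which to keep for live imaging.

Scoring dark leaf nuclei as failed expression could eliminate the best lines. Fluorescence requires surviving protein, and a constitutively transcribed factor can be removed by the proteasome in leaves while persisting where it normally functions. Bright transfected protoplasts offer little reassurance, probably because their large plasmid dose overwhelms disposal.

Begin instead with root tips. Image tips and leaves from a few lines, using nontransgenic organs at identical settings to judge autofluorescence. If only the tips show nuclear signal, score every line there at one seedling age. The evidence for following native expression is narrow, so let this preliminary look decide, and use leaves if they prove dependable.

To investigate darkness, make leaf protoplasts from a stable line and divide them between 50 µM MG132 and DMSO alone. Examine and extract them at zero, two and four hours. Nuclear signal and a full-length band arising only with inhibitor suggest proteasomal degradation. The cells must be alive, because MG132 protects newly made protein and cannot recover what is gone. Lastly, establish by mutant complementation that the fusion still functions.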